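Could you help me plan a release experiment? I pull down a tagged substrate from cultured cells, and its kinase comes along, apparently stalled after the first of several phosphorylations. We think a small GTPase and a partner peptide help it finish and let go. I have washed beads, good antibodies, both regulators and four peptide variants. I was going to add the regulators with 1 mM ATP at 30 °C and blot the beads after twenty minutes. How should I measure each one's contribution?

The most important change is to load the beads with Mg-ADP first. Your stalled kinase may retain ADP in cells, with the regulators speeding its departure. If isolation empties the pocket, ATP bypasses that step, and strong and weak regulators look alike. With aPKC on Lgl, expect ATP alone to remove roughly four fifths within minutes, even when cooled. These starting conditions come from that system.

1. Incubate washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Try 10–15 minutes and leave the ADP in, treating both choices as provisional.
2. Take time zero. Add 1.4 µM active GTPase, 100 µM GTPγS and 100 µM peptide, followed immediately by 100 µM ATP. Avoid warm regulator preincubations, which can dismantle the complex without ATP.
3. Sample at 2.5, 5, 10 and 15 minutes at 16 °C. Separate the beads immediately, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
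4. Normalize kinase over bait to time zero. Fit F(t) = P + (1 − P)exp(−kt), with P as the unreleased plateau. Compare k(1 − P), or early slopes for slow curves, against ATP alone.

Before using the variants, run ATP alone with and without loading. ADP should strongly suppress release, and the wild-type regulators should restore it. If a fast initial drop persists, load longer or raise the ADP. Include regulators without ATP, each regulator singly with ATP, and AMP-PNP, which should not substitute if release requires phosphorylation.

Pocket occupancy is inferred from limited kinetic evidence, so check each preparation. Loading should help your kinase only if ADP departure is its regulated, rate-limiting step. Ranking variants this way is untested, and if they all match wild type, lower the peptide concentration.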